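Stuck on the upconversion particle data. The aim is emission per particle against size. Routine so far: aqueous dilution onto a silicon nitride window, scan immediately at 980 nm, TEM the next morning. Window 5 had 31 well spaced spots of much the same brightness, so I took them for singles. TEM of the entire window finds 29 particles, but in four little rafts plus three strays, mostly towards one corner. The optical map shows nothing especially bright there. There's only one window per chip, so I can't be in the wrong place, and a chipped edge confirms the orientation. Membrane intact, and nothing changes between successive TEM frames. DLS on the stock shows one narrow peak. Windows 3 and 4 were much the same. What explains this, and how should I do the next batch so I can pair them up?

Most likely you are scanning while the window is still wet, and the particles move as it dries. They sit loosely on the membrane as singles during the scan, then the retreating meniscus sweeps them into rafts near the last corner to dry. That fits the nearly equal counts, and rafts present during the scan would have made that corner bright. Your spots probably were singles, but I wouldn't try to pair them on windows 3 to 5. Keep those data as separate brightness and size distributions.

For the next batch, dry first and scan afterwards, and anchor the particles so that they dry apart. Glow discharge or gently plasma clean the window for about 30 seconds. Positively charged particles, such as ligand-stripped ones, should stick directly. For negative ones, apply 0.01% polylysine for five minutes, rinse and dry. Put on 2 to 3 µL of suspension for five minutes under a cover, wick it off, rinse with pure water and wick again, so loose particles leave with the liquid. Allow at least an hour in a desiccator. Rinsing costs particles, so try your present concentration and five times that.

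Test one window before committing the rest. Scan it dry, then again just before TEM the next morning, and go ahead if the maps agree. Keep all optical measurements ahead of TEM, since the beam can alter emission, and use the same 980 nm power density throughout. Don't pool these intensities with the earlier ones, because water quenches upconversion.

To pair them, use the chipped edge and window corners for a rough alignment, then fit an affine transform to five or six particles and check that it predicts the others. Exclude any spot containing more than one particle in TEM.

If rafts persist, dilute further and wick sooner. Failing that, if you have the original oleate-capped stock, casting from cyclohexane at high dilution is worth trying, though the different surface will affect brightness.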